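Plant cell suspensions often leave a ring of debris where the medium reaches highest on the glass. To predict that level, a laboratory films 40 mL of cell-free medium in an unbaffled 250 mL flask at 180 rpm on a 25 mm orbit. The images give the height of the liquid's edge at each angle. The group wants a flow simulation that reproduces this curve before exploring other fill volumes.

The customary model sets a cone on a quarter torus, which creates a kink absent from the glass. To see why that matters, consider how the curve arises.

Shaking at n revolutions per second on an orbit of diameter d₀ supplies a rotating acceleration (2πn)²d₀/2. Liquid therefore keeps crossing from base to cone and back. An abrupt turn probably disturbs this flow, which a static paraboloid calculation cannot capture. A submillimetre offset can thus cost up to roughly 15 mm of crest and tail height and add a false shoulder.

Now derive the smooth wall. For maximum inner radius R and corner radius r, an arc turned through θ from the floor reaches

z = r(1 − cos θ), x = R − r + r sin θ.

A cone leaning α from vertical shares its direction when θ = 90° + α. Substitution gives the junction:

z = r(1 + sin α), x = R − r(1 − cos α).

Start the cone there, run a volume-of-fluid simulation, and trace the 0.5 liquid-fraction contour near the wall. Wetting parameters matter little. The kink's effect is poorly known across speeds, so check against the images, expecting a crest 0–3 mm low.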